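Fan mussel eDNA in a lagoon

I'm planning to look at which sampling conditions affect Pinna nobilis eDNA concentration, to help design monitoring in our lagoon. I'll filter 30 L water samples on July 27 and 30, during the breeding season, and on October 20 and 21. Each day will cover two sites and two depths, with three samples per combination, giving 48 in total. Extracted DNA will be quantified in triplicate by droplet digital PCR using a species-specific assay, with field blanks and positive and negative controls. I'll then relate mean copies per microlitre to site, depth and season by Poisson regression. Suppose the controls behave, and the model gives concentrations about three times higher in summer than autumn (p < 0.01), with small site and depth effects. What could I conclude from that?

Your July and October samples differ in weather, currents and recent mussel activity as well as season. Samples taken on one day share those conditions, so they won't average out over 48 filters. One July day at five times the level of the other three would produce your threefold difference. That is quite plausible for a broadcast spawner in shallow water, where a spawning pulse or resuspension can sharply raise eDNA. Even agreement between July 27 and 30 could reflect one episode, and October 20 and 21 are effectively one occasion. Your regression treats the samples as independent, so its p-value overstates the evidence about season.

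Recovery could also differ, since summer plankton may affect filtration and inhibition. With equal volumes and relatively inhibitor-tolerant droplet PCR, that is a smaller concern, and would more likely reduce the July signal.

You could conclude that eDNA averaged about three times higher on your July dates, with little difference between these sites and depths. Spawning is a plausible explanation, but a dependable seasonal advantage isn't established. Favour summer provisionally, plot each day separately, and spread your effort over several dates, weeks apart, in each season, using an overdispersed model with date as a random effect.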